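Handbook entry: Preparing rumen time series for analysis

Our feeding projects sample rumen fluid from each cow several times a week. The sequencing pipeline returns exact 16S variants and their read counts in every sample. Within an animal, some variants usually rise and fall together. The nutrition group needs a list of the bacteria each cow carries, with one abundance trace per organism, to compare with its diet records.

Use the time series to choose candidates, and let genomes decide which to combine. Separate organisms on the same feed particles can hold a constant ratio. True gene copies can show a drifting, autocorrelated ratio when resident strains carry them in different proportions.

1. List strongly correlated pairs within each cow. Examine both counts and proportions, since depth can create correlation in the former and normalization in the latter.

2. Classify both sequences with a curated reference, preferably a rumen one, and calculate their identity to each other. This exposes distant pairs and tells you which genomes to collect.

3. BLAST both against whole genomes of both taxa and their close relatives. Record each variant's best full-length match in every genome. This is the decisive step. A database with one 16S sequence per species will not serve, because it omits the differing copies.

4. Combine tightly covarying variants that match exactly at separate loci in one genome. If the ratio drifts, note that several strains may contribute. Splitting such a pair would invent an organism and an association.

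5. Keep variants apart when each fits its own taxon closely and the other's genomes poorly, even if the ratio never moves. Judge the mismatch against differences among copies within those genomes, usually about 1% or less. The correlation could reflect either interaction or shared habitat.

6. Mark close pairs unresolved when no genome holds both, and supply counts both ways. Draft assemblies often collapse rRNA copies, and many rumen strains are unsequenced.

7. Check each merge by comparing the read ratio with the genomic copy ratio and looking for samples rich in only one variant. Either discrepancy weakens the case.

This procedure has had little validation, and its error rates are unknown. A reference shows only that variants can share a cell, so sequence isolates from the cow when a conclusion depends on it.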